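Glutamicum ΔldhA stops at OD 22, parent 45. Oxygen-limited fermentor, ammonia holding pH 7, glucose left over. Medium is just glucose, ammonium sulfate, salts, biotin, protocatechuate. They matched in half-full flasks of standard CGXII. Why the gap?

My best bet is the missing urea, which your flask CGXII had. Restore 5 g/L, filter-sterilised, with acid ready for an early pH rise. Run both strains with and without it at identical stirring, aeration and volume.

Why urea helps is unsettled. It releases carbon dioxide, which sparging strips and the mutant needs to reoxidise NADH through succinate. It also supplies nitrogen, and a strain making less acid receives less ammonia.

Alternatively, the fermentor may simply be more oxygen-starved, or acidification may have capped both flask cultures and hidden the difference.

To probe the cause, measure residual ammonium and separately add ammonium or 30 to 50 mM bicarbonate as growth slows, keeping pH at 7. Renewed glucose uptake and succinate formation after bicarbonate would point to carbon dioxide, as would pyruvate accumulation beforehand, and 5% in the inlet gas is then an option. If nothing helps, raise the stirring and grow aerobically to your target OD before limiting oxygen.

If this is a production strain, compare titre and product per biomass before dropping it.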